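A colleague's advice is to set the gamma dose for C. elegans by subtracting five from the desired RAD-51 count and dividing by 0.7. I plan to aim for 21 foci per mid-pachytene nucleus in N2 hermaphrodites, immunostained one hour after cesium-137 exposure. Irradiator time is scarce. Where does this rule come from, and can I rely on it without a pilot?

A nucleus contains endogenous foci plus those that radiation adds and your assay detects. Where the response is roughly straight, the count is N = b + sD, with baseline b, slope s and dose D. Solving gives D = (N − b) / s.

Assuming one focus for each predicted break would set s at 2.3. In the system you describe, nuclei actually gain about 0.7 foci per Gy from 10 to 30 Gy, with b near 5. Your target then requires (21 − 5) / 0.7, or about 23 Gy.

You can't skip the pilot, though. Both constants are empirical, and results are not the same in every lab. The slope matters most. If yours were twice as steep, 23 Gy would give about 37 foci.

One irradiator session covers the check. Treat worms with 0, 10 and 30 Gy at 22 to 24 hours after L4, fix an hour later, stain together, and count about six gonads per dose. Start with 23 Gy if your slope is close to 0.7, and otherwise put your own b and s into the equation.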